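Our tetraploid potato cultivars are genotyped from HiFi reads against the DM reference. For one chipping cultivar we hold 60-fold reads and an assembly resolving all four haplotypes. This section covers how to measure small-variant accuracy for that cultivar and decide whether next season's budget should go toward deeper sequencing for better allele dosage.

1. Derive truth from all four haplotypes using minimap2 with asm20, which tolerates potato's divergence. Trust only intervals that are one-to-one in every haplotype.
2. Prefer minimap2 for the reads too. Winnowmap2's parity in humans is misleading here, where it will probably score a lower F1. Check it anyway, as few samples support that ranking and minimap2-built truth could bias it.
3. Set HaplotypeCaller to ploidy 4, because diploid models miss single-copy alleles. Require quality by depth of at least 2, or 5 for one-base indels.
4. Score detection apart from dosage at several depths. Wrong dosage alone reflects ploidy. Bunched false SNVs suggest a potentially costlier problem: cultivar sequence missing from DM is being placed confidently on look-alike repeats. A mask cannot keep those reads out.
5. Before buying depth, simulate reads from the haplotypes at 10-fold and 30-fold, so their sources are known. Compare calls from all reads with calls from those drawn more than half from trusted intervals. Mismapping is responsible if precision rebounds and stops worsening with coverage. Some recall may be lost.
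6. In that case, evaluate a pangenome with related haplotypes. Its benefit needs measuring, but extra depth would reinforce the false calls.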